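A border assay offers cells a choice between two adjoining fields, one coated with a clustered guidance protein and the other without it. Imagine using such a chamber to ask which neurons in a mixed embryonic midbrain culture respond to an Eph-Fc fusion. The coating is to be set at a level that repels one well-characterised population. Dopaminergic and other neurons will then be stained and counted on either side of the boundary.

A positive control establishes that a coating is sufficient for the control cells only. On stripes, embryonic mouse striatal neurons spread evenly over an EphB1-Fc coating that repels presumptive interneurons, but accumulate when protein and clustering antibody are both raised. Whether midbrain cells at a border behave similarly is not established and must be checked.

Prepare a dose series alongside the planned coating, increasing both reagents together. The fivefold rise in protein that works for striatal neurons may not suffice. Give every level an Fc-only chamber with the same molarity and antibody. Calculate cells per unit area on each side for each population, because combined counts can mask opposing preferences.

Equal densities throughout mean only that there is no preference at those doses, and should lead to a comparison of downstream signalling across the border. Crowding on the coated side does not demonstrate arrest, so motility needs its own test.

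Where a preference emerges only at a higher level, suspect the coating if the control also shifts. If the control remains even, work at that level.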